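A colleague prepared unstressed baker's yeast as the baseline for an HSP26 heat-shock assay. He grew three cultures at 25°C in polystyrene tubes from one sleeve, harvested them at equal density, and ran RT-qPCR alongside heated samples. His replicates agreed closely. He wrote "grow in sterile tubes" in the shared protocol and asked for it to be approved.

Close agreement cannot show that the baseline is low, since tubes from one sleeve could all shift it equally. Certain plastics strongly induce the temperature-controlled vapA gene of Rhodococcus equi in cool cultures. Whether yeast HSP26 responds similarly needs testing.

Before approval, he should grow 25°C cultures in glass beside several of his polystyrene tubes, keeping volume, agitation and harvest density alike. The plastic is acceptable if normalized expression matches within replicate variation. The protocol should name glass, including for starters, and require this comparison for each plastic lot, because lots can differ.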